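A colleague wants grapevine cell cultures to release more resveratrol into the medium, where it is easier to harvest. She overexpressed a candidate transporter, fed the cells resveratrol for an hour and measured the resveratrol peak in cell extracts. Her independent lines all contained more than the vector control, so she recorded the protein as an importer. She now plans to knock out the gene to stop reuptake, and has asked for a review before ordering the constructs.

The order should wait, because these data also fit an exporter, and deleting an exporter could reduce her harvest.

Plant cells can rapidly store resveratrol as glucosides such as piceid, which her peak excludes. An exporter can drain that large store even while free resveratrol rises. How often this happens is unknown, but agreement between lines offers no protection, since each would mislead in the same way.

She should repeat the feeding at equal cell density, with unfed cultures to establish how much the cells make themselves. After filtering and immediately freezing both cells and medium, she should quantify resveratrol and its conjugates in each by LC-MS, using a piceid standard for the glucosides. Adding all forms in moles per flask gives C for cells and M for medium. She can then compare C/(C + M) between lines, provided C + M accounts for a similar share of the dose.

Higher retention with less in the medium would support her knockout. Lower retention with more in the medium would favour keeping the overexpressors for production.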